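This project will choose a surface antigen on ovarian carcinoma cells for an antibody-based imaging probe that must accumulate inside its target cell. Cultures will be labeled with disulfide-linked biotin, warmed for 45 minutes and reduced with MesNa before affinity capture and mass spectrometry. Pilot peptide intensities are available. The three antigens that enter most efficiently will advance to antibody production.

We will rank antigens only after correcting for uncleaved surface biotin, since raw intensity could favor an abundant antigen that hardly enters.

We will first measure residual label, r, in never-warmed, stripped cultures and background-corrected uptake, f, in warmed, stripped cultures, both relative to unstripped totals. The expression r(1 − f) / [f + r(1 − f)] estimates the spurious share.

If that share could reorder candidates, intact cultures will receive free streptavidin after stripping and quenching (25–50 µg/mL in PBS with 1% BSA, 30 minutes, 0–4 °C). Five washes before lysis will keep excess blocker from lowering recovery. Because experience varies between laboratories, we will verify that blocked cold controls match unlabeled cells and that internal staining persists.

Peak areas from identically processed never-warmed controls will be subtracted for each peptide. Corrected areas will then be divided by the unstripped, unblocked surface pool to separate efficiency from abundance. Antigens near background will not advance. The ranking will not count recycled or degraded molecules.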